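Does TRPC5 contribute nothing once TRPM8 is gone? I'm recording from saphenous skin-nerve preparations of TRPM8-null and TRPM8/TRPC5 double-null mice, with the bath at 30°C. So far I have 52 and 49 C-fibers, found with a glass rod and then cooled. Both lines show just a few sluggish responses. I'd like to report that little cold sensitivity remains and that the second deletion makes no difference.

Your samples could each miss a class as common as 6% (3/n), including mechanosensitive fibers. If it fires strongly and survives in only one line, both conclusions fail. Keep the rod data for prevalence, and add an ice search in every genotype. Warm the bath to 33–35°C, since 30°C can hide responders, then hover ice over the corium without touching. Cover at least 100 filaments per line, counting negatives. Characterize hits with controlled cooling, plotted separately from rod-found units tested at that same baseline. Small counts are only suggestive, so verify any loss pharmacologically.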